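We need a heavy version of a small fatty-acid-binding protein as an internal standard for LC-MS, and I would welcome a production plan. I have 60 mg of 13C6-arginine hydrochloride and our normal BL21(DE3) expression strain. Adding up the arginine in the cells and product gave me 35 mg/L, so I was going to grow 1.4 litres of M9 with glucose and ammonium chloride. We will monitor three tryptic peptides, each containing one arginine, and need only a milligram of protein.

Grow 500 mL and put all of the label into it. Your 60 mg of hydrochloride equals 50 mg of free arginine, which gives 100 mg/L in that volume.

Your calculation assumes that added arginine shuts off the cells' own supply. Although it does inhibit synthesis, strong labeling needs roughly twice what such a budget predicts. The dose response is sigmoidal, with little incorporation up to about 40 mg/L and more than 85% at 80–120 mg/L. Diversion into polyamines may contribute, but that is unproven. The dilution happens inside the cell, so it matters as much for mass spectrometry as for NMR. At 35 mg/L, much of your standard would be indistinguishable from the analyte.

1. Grow the 500 mL culture in M9 at 37 °C to an OD600 of about 0.6.
2. Add the 60 mg of hydrochloride as a sterile solution.
3. Wait 30 minutes, induce, and harvest about three hours later.
4. Purify the protein and digest a portion by itself.
5. For each peptide, integrate the light form, L, and the form 6 Da heavier, H. Calculate H/(H + L) and average the three values.
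6. Use the measured light content to correct your assay, because even a good preparation will add some signal to the analyte channel.

Do not skip that measurement. The evidence for these doses is narrow, and experience in other labs is mixed. If you can spare a little additional label, try a few millilitres first.

If incorporation disappoints, or you move to denser cultures or longer inductions, run small cultures across 40–160 mg/L. Fit a sigmoid to labeled fraction against dose, and adopt the lowest dose on the plateau.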